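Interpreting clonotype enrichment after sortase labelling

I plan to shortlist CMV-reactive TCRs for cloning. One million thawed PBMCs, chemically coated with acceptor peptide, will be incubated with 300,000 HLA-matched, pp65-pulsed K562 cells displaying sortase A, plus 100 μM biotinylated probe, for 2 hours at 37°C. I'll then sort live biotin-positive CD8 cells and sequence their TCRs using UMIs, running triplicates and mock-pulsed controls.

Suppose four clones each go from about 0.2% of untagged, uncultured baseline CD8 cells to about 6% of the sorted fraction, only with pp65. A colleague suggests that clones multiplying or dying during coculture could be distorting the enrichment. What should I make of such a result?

Those four clones are strong candidates for pp65-reactive TCRs, and you should shortlist them. Each is enriched about 30-fold, and only when antigen is present.

Multiplication would require roughly five doublings to explain that, whereas resting T cells need a day or more to begin dividing, and your coculture lasts two hours. Death could explain it only if about 97% of the other CD8 cells disappeared in that time, sparing these clones and doing so only with pp65, which is implausible. Ordinary losses after thawing would also affect the mock controls. The enrichment therefore reflects preferential labelling during antigen-dependent contact, so go ahead with cloning the receptors.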